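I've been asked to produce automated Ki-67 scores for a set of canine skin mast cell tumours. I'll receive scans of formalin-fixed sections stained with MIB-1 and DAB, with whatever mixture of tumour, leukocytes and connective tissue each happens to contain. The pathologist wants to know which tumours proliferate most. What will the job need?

I'm tempted to use density to escape dilution by leukocytes. But granulocytes sometimes stain faintly and reactive stromal cells label too, so density could still run high.

I'll first inspect about 100 called positives on inflamed sections, noting identity and shade. Almost pure tumour lets me count them all. With many pale intruders but few dark ones, I'll try strong nuclei per mm² beside the standard figures. With many dark intruders, or cells I can't place, I'll try KIT/Ki-67 double labelling. Wherever my count isn't limited to mast cells, I'll flag heavily inflamed or stroma-rich tumours as unreliable.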